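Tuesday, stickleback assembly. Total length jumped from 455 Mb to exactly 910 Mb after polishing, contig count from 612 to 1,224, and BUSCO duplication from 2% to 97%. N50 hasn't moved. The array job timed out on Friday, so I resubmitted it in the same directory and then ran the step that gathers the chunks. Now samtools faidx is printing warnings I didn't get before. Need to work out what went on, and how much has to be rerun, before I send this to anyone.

Almost certainly I've gathered every contig twice. Length and contig count have both exactly doubled, and duplicating a whole set leaves N50 unchanged. Retained haplotypes wouldn't be that tidy, and polishing doesn't add contigs. Most likely the gather step picked up outputs from both submissions, or the rerun appended to existing files. The faidx warnings should be about ignoring duplicate sequence names.

To confirm, I'll run `grep '^>' polished.fa | cut -d' ' -f1 | sort | uniq -c`, expecting 612 names, each appearing twice. Then I'll compare the gather script's wildcard with the chunk directory, checking timestamps and records per file. Two files per chunk means the wildcard caught both sets, while repeated names within a chunk mean the task appended. If the chunks are clean, the gather probably appended to an existing merged file. One thing doesn't quite fit: a timed-out run should usually leave an incomplete set, so exact doubling could mean the wildcard caught the unpolished input chunks or an earlier merged FASTA instead.

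That makes it unsafe to deduplicate by name, since keeping the first copy could keep the unpolished one. For the same reason, I shouldn't trust anything that used the current index. Comparing per-sequence checksums against the original assembly will show whether one set is just the input.

Probably only the gather needs rerunning. I'll check sacct and the logs to make sure every resubmitted task completed, then merge an explicit list of those outputs into a fresh file outside the chunk directory. Any chunks that are truncated, appended to or of unclear origin get repolished in a clean directory, or the whole array if I can't tell them apart.

Before sending, I want 612 unique names, about 455 Mb, a silent faidx and BUSCO duplication back near 2%. Any indexes or alignments built from the doubled file need redoing, and I'll add a contig count check to the gather script.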